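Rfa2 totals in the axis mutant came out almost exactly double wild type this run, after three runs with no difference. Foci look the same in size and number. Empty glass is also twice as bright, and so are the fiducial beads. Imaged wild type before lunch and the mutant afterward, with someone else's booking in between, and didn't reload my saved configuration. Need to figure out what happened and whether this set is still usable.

Almost certainly I imaged the mutant with the previous user's settings. Beads and empty glass don't depend on genotype, so their doubling points to acquisition. An almost exact factor of two suggests doubled exposure, followed by illumination power or camera gain or readout mode.

I'll compare the metadata from one file in each session, including binning and bit depth. If everything matches, the likely culprit is something unrecorded, such as a manual neutral density filter or lamp setting.

The set is probably usable, provided the mutant foci and beads aren't saturated. If only exposure changed, I'll subtract the camera offset and scale by the exposure ratio. Otherwise, I'll subtract local background and divide each session's totals by its median background-subtracted bead intensity in the Rfa2 channel. Corrected glass should then match between sessions, and I expect the mutant to match wild type, as in the other three runs. I'll record the correction and check that the conclusion holds without this run.

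If pixels are clipped or the controls still disagree, I'll reimage both slides in one sitting, using fresh fields to avoid bleaching. Failing that, I'll keep this run for focus counts only. From now on, I'll reload my configuration and take a bead image whenever I sit down.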